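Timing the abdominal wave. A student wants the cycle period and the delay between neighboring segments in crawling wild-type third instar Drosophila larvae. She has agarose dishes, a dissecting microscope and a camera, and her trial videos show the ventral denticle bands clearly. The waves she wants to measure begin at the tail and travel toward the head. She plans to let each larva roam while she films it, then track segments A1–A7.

Records like these arise as a wave of contraction shortens each segment in turn, so that every segment's length oscillates at the same frequency with its own lag. Estimating those lags requires several consecutive cycles.

That requirement causes trouble in backward crawling, which seldom continues unprompted beyond two waves. There, the remedy is to tie one filament of dental floss around the thorax and leave it on. This induces runs of 3–10 backward waves with abdominal phases resembling those of the isolated nervous system.

This student's waves, however, run from tail to head. That is forward crawling, which larvae sustain unaided. A tie would only provoke the wrong behavior, so she should proceed as planned.

1. Rinse and blot a larva, and place it in a dish thinly coated with 0.8% agarose.
2. Invert the dish so that the ventral denticle bands face the microscope.
3. Allow 30 seconds for acclimatization, then film for 1–2 minutes at 30 frames per second.
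4. Choose straight runs of at least three waves, excluding turns and pauses.
5. In each frame, measure the lengths of A1–A7 as the distances between adjacent denticle bands.
6. Find the dominant frequency f of the A7 trace. The cycle period is 1/f.
7. Calculate each segment's multitaper coherence with A7 at f, and confirm that it is significant.
8. Unwrap the phases and convert them to seconds, using delay = phase in degrees/(360f).
9. Regress delay against segment number. The magnitude of the slope is the intersegmental delay.

She should expect a period of about one second and a nearly straight line. If one segment falls far from that line, she should inspect its tracking and phase unwrapping. The results can be reported as spontaneous forward crawling.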